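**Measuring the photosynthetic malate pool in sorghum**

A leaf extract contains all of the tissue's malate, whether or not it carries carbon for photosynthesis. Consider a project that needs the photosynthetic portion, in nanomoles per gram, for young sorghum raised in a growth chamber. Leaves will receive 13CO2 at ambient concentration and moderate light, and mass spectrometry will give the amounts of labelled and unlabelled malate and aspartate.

The most useful samples come from the first 20 seconds. It is tempting to wait 30–60 minutes and call all labelled malate active, but that includes any malate that labels slowly. In maize this can give twice the early estimate or more, and several other C4 grasses reach no plateau within the hour.

1. Bring leaves to steady photosynthesis. Quench replicates after 0, 5, 10 and 20 s of labelling, and again at 1–5 and 30–60 min.
2. Confirm that unlabelled aspartate declines in one phase to below 10–20% within two minutes.
3. For each sample from 0–20 s, plot the unlabelled percentage of malate (y) against that of aspartate (x). Fit y = a + bx.
4. Multiply total malate by (100 − a)/100 to obtain the active amount.

This calculation assumes that active malate labels as fast as aspartate, and it has not been shown to be more accurate than the plateau. Agreement between the two varies among laboratories, so calculate both, with confidence intervals, wherever a plateau forms. Publish the regression estimate with its assumption, and list any higher plateau value as an upper bound.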